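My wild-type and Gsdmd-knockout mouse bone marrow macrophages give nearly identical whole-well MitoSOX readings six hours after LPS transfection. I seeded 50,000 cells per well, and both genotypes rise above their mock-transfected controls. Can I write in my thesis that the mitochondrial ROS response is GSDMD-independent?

Not yet. Wild-type macrophages burst after this stimulus, so fewer, brighter cells could be matching a full knockout monolayer. Rerun both genotypes and their mock controls with and without 5 mM glycine, which blocks bursting but leaves GSDMD pores open. Add it one hour before transfection and to every subsequent solution. Protection needs verifying for this trigger, so check before staining that wild-type lactate dehydrogenase release falls to roughly knockout levels. If wild-type signal, normalized to its matching mock, then pulls ahead, GSDMD probably contributes. Continued equality argues against a large contribution at six hours.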